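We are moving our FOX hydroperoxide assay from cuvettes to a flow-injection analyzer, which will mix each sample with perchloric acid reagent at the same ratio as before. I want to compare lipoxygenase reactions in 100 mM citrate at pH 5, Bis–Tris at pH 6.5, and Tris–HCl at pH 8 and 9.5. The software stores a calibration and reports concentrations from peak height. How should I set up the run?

First inject the same known hydroperoxide concentration in each of your four buffers. Use your enzyme's product if you can, freshly diluted in triplicate, with peaks well above the blank and inside the linear range. Keep to one reagent batch, and subtract the blank injection for each buffer.

This matters because FOX color depends on the sample's buffer and pH even when acid is abundant. The effect is documented for cumene hydroperoxide in those three buffer types, with about a twofold gap between Tris at pH 8 and pH 10 at 440 mM perchloric acid. Your analyzer uses the same chemistry, and the injections will show how far your product is affected. Precise repeat peaks won't reveal the bias, and you can't predict a correction across buffers from pH alone.

If all four agree within acceptable error, keep one stored calibration. If not, individual calibrations are the obvious thing to try, although I can't call them a tested fix. Make each from the reaction's own buffer batch, strength and pH, fit its linear region, and assign every sample to its matching calibration.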